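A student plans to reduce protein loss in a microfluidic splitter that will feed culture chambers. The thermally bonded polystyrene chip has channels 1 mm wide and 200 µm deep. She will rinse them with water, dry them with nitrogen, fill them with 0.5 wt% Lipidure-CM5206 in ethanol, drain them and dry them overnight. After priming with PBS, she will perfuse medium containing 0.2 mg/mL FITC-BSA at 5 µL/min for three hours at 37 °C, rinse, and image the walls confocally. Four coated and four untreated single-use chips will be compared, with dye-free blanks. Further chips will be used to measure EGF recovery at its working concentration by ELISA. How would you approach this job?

A darker wall is the result she hopes for, so let's consider whether we could get one without reducing adsorption. Fluorescein responds to pH and bleaching as well as quantity, but both groups receive the same medium, rinse and imaging. Self-quenching in a crowded protein layer would tend to dim the untreated walls and understate the benefit. Polystyrene and medium can fluoresce, which the dye-free blanks cover. Dissolved FITC-BSA could swamp the wall signal, but she rinses it out. If the coating did nothing, we would expect similar fluorescence above blank in both groups.

Next we ask whether the coating will form and stay put. This phosphorylcholine polymer is designed to be cast from ethanol onto plastics, and overnight drying followed by PBS priming allows it to form a film and hydrate. Ethanol can craze stressed plastic, but polystyrene generally tolerates brief contact, and thermal bonding leaves no adhesive to attack. Even a full channel of 0.5% solution would leave a film averaging only a few tenths of a micrometre, as a rough estimate, so blockage is unlikely. Wall shear is roughly 0.01 Pa, which is very unlikely to strip it.

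Finally, does albumin tell us about the protein that matters? She will deliver about 180 µg, far more than the walls are likely to hold, so imaging the walls is more sensitive than looking for albumin depletion. Dilute EGF could behave differently, and rinsed walls reveal only retained protein. Her separate ELISA addresses both points by measuring delivery at the working concentration, independently of fluorescein. If recovery is high in both groups, that would simply mean there was little EGF loss to prevent in this medium.

I would go ahead as planned. I am fairly confident that the coating suits this chip, and the risk of the two measurements together suggesting a false benefit is low.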